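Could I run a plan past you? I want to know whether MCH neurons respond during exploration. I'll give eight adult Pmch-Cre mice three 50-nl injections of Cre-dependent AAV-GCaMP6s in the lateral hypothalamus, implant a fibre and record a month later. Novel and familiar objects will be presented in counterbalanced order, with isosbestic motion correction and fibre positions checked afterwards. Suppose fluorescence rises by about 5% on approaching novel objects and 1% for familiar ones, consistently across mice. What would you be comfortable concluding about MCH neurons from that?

I'll start with the virus, because Cre-dependent vectors can express a little without Cre, and neighbouring orexin and GABA neurons also respond during exploration. To produce this signal, those cells would have to supply a substantial share of the changing fluorescence. Leak is normally faint beside Cre-driven expression, GCaMP does not amplify it as a recombinase would, and 150 nl is a modest volume. I think it is an unlikely explanation, and MCH staining on the placement sections would easily confirm specificity.

The injections and fibre cause some damage, and GCaMP buffers calcium, but a month is an ordinary recovery and expression period, and these effects apply equally to both objects. The fibre and cord could also register movement, which may be more vigorous around something new. However, the isosbestic correction should remove most of that, and residual motion or blood absorption is unlikely to give a consistent four-point difference across eight mice.

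The objects themselves carry smells and textures, and counterbalancing order doesn't balance those. That would matter if one particular object were always the novel one, so I would rotate identities and clean them all alike.

I would be comfortable concluding that the MCH population becomes more active during object approach, and considerably more so for novel than for familiar objects. I would put less weight on the 1% response alone. The result wouldn't show that all MCH neurons participate, that they encode novelty separately from the attention and investigation it provokes, or that they drive exploration.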